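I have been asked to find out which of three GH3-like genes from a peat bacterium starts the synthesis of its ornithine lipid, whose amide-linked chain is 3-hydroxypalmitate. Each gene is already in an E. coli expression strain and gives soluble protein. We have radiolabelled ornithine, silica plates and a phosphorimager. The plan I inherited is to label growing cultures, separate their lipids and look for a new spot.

A blank lane from those cultures would settle nothing, because an active adenylating enzyme can make no detectable product in living E. coli. Free fatty acid may be scarce there, though that explanation is unproven. I will label lysates first.

I also need palmitate alongside 3-hydroxypalmitate, since the acid suggested by the finished lipid can give a far fainter spot. That expectation rests on one enzyme, so I will compare them in neighbouring lanes.

For each acid, I will dry 10 µL of 200 mM stock with 100 µL of 0.1% Triton X-100, resuspend in Tris and sonicate for 20 minutes. Each 200 µL reaction will contain that dispersion, 100 µL extract at about 1.5 mg/mL protein, 50 mM Tris at pH 8, 5 mM ATP, 10 mM MgCl₂ and 35 µM labelled ornithine. After an hour at 30°C, I will do a Bligh–Dyer extraction and run the organic phase.

I will trust a spot that is missing from empty-vector extract and fades sharply without ATP, magnesium or fatty acid.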